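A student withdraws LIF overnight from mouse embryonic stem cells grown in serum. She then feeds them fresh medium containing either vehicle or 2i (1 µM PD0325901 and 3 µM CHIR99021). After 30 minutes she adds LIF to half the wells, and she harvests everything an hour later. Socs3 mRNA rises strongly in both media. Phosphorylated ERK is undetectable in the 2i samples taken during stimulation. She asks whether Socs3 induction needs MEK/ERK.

Question 1: When can a response in 2i falsely suggest ERK independence?

Answer: Slow responses can mislead, because CHIR can bring phosphorylated ERK back from about 8 hours after feeding. Those need testing with PD alone in serum/LIF. Evidence varies across labs, so check the timing by blot.

Question 2: Does that concern apply here?

Answer: It does not. Her experiment ends 90 minutes after feeding, and her samples confirm suppression.

Question 3: How should she proceed?

Answer: She should compare stimulated with unstimulated wells as usual and conclude that this rapid induction can occur without MEK/ERK activity.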